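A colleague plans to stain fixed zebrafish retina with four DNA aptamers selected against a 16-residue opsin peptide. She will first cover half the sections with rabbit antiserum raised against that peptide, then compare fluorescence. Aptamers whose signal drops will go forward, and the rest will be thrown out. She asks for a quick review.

Keep any aptamer that still stains, and test whether it binds antibody-captured peptide. Antiserum can leave an aptamer's site open on a short PTEN peptide, so check for that with opsin. Load protein A beads with immune or pre-immune antibodies, incubate each with and without peptide, wash, and add aptamer. Wash again, elute, and count copies by real-time PCR. Enrichment needing both peptide and immune antibody removes the failed block as grounds for rejection. Base the shortlist on competition with recombinant opsin, pull-down and, as the stronger specificity test, knockout retina.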